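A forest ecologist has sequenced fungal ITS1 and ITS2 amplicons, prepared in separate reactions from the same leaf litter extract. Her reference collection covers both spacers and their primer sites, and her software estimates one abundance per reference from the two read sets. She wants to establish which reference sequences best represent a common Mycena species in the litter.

Accepting the combined output at once could leave her with candidates that merely absorb amplification noise. To see why, let reference j have abundance x(j). Its expected reads in region r are proportional to x(j)e(j,r), where e is its amplification yield. The model treats e as equal across all regions that the reference amplifies.

Now let Mycena overamplify in ITS2. No single x explains both counts, but adding a relative predicted to amplify only in ITS2 absorbs the excess. Miscalled reads similarly lend weight to near-identical references. An ITS1-only fit faces no disagreement between regions, so it can be sharper, although combining tends to help on average.

It follows that she must fit the whole community three ways, using ITS1, ITS2 and both under the same settings. For each fit, she takes all groups of indistinguishable references in her species, divides their frequencies evenly among members, and normalizes to proportions p. Since N equally weighted candidates have entropy ln N, the effective candidate count is exp(−Σ p ln p).

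She reports all three counts and provisionally adopts the list with the smallest. That choice is unvalidated, so she checks it against both spacers' reads and, ideally, a sequenced culture.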